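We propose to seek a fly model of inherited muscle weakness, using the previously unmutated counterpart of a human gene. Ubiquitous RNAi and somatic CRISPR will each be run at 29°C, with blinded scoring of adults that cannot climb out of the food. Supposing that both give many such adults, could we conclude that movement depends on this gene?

As your reviewer, I notice that two interventions feed into a single kind of observation. When assays all register the same consequence, they inherit its limitations together. Clearing, death staining and colony counts can all declare a yeast unresponsive to a neighbour while its cells are changing shape, because all three ask only about growth or survival.

Your assay asks only whether a fly is feeble. Each reagent could probably cause that by its own unrelated route, and you would then be modelling a disease with a side effect.

RNAi and somatic CRISPR can agree on this very phenotype when germline nulls move normally, so you could conclude only that the reagents produce it. Please budget for two independent, sequenced deletions, scored in trans at 29°C. If they reproduce the weakness, claim a requirement, ideally with rescue. If they don't, apply each reagent in null and wild-type backgrounds. Compensation should protect the nulls, while an artifact should persist.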